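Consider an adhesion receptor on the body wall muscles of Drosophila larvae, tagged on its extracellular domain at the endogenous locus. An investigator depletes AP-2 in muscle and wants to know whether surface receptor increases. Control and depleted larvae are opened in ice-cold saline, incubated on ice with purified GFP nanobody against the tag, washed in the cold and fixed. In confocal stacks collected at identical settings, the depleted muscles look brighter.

Images of this kind record wherever the nanobody was able to go between its arrival and fixation. When a living animal secretes nanobody continuously, that includes endosomes. Internalized label can then supply most of the light, and blocking uptake can make a cell dimmer. Here, however, the nanobody first met the tissue on ice, where endocytosis is effectively stopped, and the excess was removed before fixation. No labeled internal pool could build up. Brightness can be read as accessible surface receptor, and the ordinary intensity comparison is appropriate.

First, choose the same identified muscle and body segment in every larva, with the genotypes concealed. Exclude torn fibers, which admit label, and make sure that no pixels are saturated.

Second, make a summed projection through the same depth of the exposed face of each muscle. Outline the fiber and record its mean intensity, so that differences in muscle area do not masquerade as differences in receptor density.

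Third, subtract the mean intensity of untagged muscle stained and imaged in parallel. This removes autofluorescence and nonspecific binding. The nanobody concentration should be saturating, and incubation and wash times should match across samples.

Fourth, average the fibers from each larva, since the animal is the independent unit. Divide the corrected mean for depleted larvae by that for controls from the same staining session, and report the ratio with a confidence interval.

A ratio reliably above one means that depleted muscles display more receptor per unit area, as expected if AP-2 normally helps remove it from the membrane. The investigator can report that increase directly as a change in surface abundance.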